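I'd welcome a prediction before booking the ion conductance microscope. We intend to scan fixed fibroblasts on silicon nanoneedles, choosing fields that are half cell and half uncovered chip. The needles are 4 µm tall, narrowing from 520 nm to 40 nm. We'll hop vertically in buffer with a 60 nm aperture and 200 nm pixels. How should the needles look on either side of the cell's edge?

People usually worry about cells crawling during a slow scan, but yours are fixed.

Notice instead that you are comparing one slender shape with and without a covering. A probe that must sense an obstruction before recording a position favours objects that present some area to it. Draping something over a narrow object can therefore decide whether it is seen at all.

Your bare walls are only about 3° off the pipette's axis, and end in points smaller than the opening. They probably impede the current so little that the pipette continues to the chip. Covered needles can show as tall peaks, probably because the membrane widens them. So expect peaks within the cell and a nearly empty plain outside it. You might conclude that the exposed needles had snapped off and the cell had protected the rest.

Intact, sharp needles can be invisible from directly above, so image the boundary with the pipette and its hopping axis tilted to 33° above the substrate. Allow hops beyond 7.3 µm, and more if the cell rises above the needles. Each needle will hide about 6 µm of ground, which you can inspect by turning the sample. Correct the slope and convert to substrate coordinates before comparing heights. This behaviour is documented only sparsely, so check that the uncovered needles appear at the spacing shown by electron microscopy.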